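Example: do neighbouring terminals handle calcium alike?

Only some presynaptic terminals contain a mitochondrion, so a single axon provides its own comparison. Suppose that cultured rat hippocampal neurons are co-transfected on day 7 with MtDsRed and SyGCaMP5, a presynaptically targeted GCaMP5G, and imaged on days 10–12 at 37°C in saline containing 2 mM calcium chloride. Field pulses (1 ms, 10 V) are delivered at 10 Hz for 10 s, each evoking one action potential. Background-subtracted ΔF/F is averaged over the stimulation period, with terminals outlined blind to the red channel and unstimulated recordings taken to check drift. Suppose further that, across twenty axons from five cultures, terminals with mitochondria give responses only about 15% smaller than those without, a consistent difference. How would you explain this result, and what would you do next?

The first thing I would weigh is whether 100 action potentials push GCaMP5G near its ceiling, making a large difference look small. Its half-saturation is roughly 0.45 µM, with a Hill coefficient around 2.5. For a nearly twofold calcium difference to appear as 15%, the stronger terminals would need to be about 95% saturated, which means sustaining roughly 1.5 µM through most of the train. At 37°C, however, calcium clears substantially in the 100 ms between spikes, so it approaches a plateau instead of summing over all 100. I would roughly expect a few hundred nanomolar averaged across the terminal, within the indicator's working range. Some compression in the strongest terminals is possible, but a large hidden effect is unlikely.

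The other consideration is that terminals containing mitochondria tend to be larger. A lower surface-to-volume ratio could reduce the calcium rise without any mitochondrial uptake, and a modest size difference could contribute appreciably to 15%. That bears on the cause, while leaving the measured difference intact. Unequal indicator abundance largely cancels in ΔF/F.

I would take the result as a real, modest reduction in the calcium signal, most likely because mitochondria take up some calcium during the train while plasma membrane pumps and exchangers do most of the clearing. Diffusion along the axon may also share the benefit with neighbouring terminals. Next, I would knock down the mitochondrial calcium uniporter, with a rescue, and compare terminals of similar size. If uptake is responsible, the gap should shrink as responses in mitochondria-containing terminals rise. A matrix-targeted calcium indicator would confirm uptake directly, and comparing single spikes with trains would help separate differences in entry from differences in clearance. A brief high-frequency train at the end can confirm the indicator's headroom, but I would expect your 15% to stand.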